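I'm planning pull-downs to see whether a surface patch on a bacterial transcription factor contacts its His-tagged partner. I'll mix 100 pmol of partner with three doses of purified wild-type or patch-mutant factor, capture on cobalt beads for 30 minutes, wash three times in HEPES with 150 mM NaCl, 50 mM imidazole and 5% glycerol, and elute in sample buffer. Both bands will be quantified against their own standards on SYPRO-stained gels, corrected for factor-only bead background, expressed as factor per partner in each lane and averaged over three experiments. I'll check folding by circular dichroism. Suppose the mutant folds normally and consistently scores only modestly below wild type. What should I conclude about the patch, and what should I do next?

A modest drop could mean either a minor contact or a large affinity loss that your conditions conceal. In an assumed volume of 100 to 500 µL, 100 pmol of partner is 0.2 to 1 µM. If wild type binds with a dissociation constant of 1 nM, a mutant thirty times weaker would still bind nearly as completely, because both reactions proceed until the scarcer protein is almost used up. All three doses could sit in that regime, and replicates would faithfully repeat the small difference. Before building another assay around that possibility, look at the two numbers inside your score. You add equal partner to every tube, but do you get equal partner back? Imidazole at 50 mM can strip it from cobalt, leaving room for the factor to influence its retention. Which way that goes is something only experiment can reveal, and a small amount of data points one way: wild-type protein can keep more tagged partner on the beads, whereas a poor binder does not. How common this is remains unknown. Where it happens, both bands shrink in the mutant lane, so their ratio hides part of the defect.

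The modest score therefore cannot show that the patch is unimportant. Repeat with a partner-only sample and constant beads, washes and loading, plotting partner recovery separately across the doses. Any consistent dependence on factor disqualifies it as a loading control. Judge the mutant by background-subtracted factor recovered from the fixed 100 pmol input, relative to wild type at matching doses, and include one lower dose to address saturation.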